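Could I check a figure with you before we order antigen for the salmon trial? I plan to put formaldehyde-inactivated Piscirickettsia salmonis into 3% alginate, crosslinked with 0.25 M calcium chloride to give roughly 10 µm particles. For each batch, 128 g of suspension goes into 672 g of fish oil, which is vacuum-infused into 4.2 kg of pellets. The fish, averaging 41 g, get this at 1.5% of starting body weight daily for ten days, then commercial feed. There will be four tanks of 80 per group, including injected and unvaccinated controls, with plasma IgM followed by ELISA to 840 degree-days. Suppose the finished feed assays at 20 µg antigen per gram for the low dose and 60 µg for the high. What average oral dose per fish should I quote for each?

Each fish is offered 41 g × 1.5% = 0.615 g of feed daily, or 6.15 g over ten days. Because you assay the finished feed, processing losses are already counted.

If the quoted dose proved wrong despite good controls, the likeliest unseen step would be eating. Neither the feed assay nor the injected fish would reveal rejected pellets, and any uneaten fraction lowers the dose proportionally. Could the particles put the fish off? The suspension is only 2.6% of the 5 kg batch, so alginate is under 0.1%, and 10 µm particles carried into pellets in fish oil should barely affect texture or taste. The added oil, about 13% of the feed, is palatable, and your ration is moderate for fish this size at normal rearing temperatures. Substantial refusal is therefore unlikely, and would show as leftover pellets during feeding.

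I would quote average nominal doses of 123 µg per fish for the low group and 369 µg for the high group, equivalent to 12.3 and 36.9 µg daily for ten days. That is 3 and 9 µg per gram of starting body weight in total.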